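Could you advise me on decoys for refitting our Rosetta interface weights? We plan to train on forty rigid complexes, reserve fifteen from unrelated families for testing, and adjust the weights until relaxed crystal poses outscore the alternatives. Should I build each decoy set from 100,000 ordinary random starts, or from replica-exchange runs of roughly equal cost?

Overfitting is the usual fear, but your reserved families give you a check on that.

I would look instead at how the right and wrong examples are obtained. You provide the right ones, while the wrong ones must be discovered. When discovery depends on short searches that hardly leave their starting places, the strongest wrong answers may never appear.

Your crystal poses begin in their funnels, and the fit cannot penalise rival funnels absent from its data. The weights could thus look excellent while still preferring false interfaces. Test complexes with decoys made the same way would offer the same false comfort.

Use replica exchange for both sets. Random-start RosettaDock can miss basins deeper than the native even with 100,000 decoys, and further polishing won't supply them. For each complex, run four low-resolution simulations of five million steps at three temperatures, capping the contact reward at −10 in two. Check that replicas repeatedly bind and unbind and that the runs visit the same regions. Remove the hottest level and interchain scores above +10, then refine all the rest, roughly 36,000 poses, since their low-resolution ranking is unreliable. Fit against those, with natives refined identically.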